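Splice-blocking morpholinos are meant to make cells leave a chosen segment out of an RNA. In flat cultures they peak within days, but in mature retinal tissue grown in a dish, their effect can climb for weeks, for reasons still unsettled. The familiar schedule makes a useful molecule look useless. Timing taken from fast cases undervalues slow ones.

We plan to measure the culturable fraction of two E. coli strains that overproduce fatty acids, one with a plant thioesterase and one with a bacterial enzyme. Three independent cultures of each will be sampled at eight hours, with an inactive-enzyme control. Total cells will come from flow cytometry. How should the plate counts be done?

This measurement also needs a stopping time, and anything slower than that will register as failure. The healthy control resembles the flat culture, and the producers the retinal tissue. Stopping when the control is ready could understate their survival unequally.

Producers' colonies can keep arriving for roughly five days, probably because injury postpones division. The delay is strain-specific, and the tardier strain can be considerably more viable, so let each count level off:

1. Spread several dilutions on nonselective LB.
2. Count provisionally after one night at 37°C.
3. Continue daily at room temperature for five days or longer, preventing drying.
4. Once every strain has two straight days without new colonies, divide CFU/mL by cells/mL.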